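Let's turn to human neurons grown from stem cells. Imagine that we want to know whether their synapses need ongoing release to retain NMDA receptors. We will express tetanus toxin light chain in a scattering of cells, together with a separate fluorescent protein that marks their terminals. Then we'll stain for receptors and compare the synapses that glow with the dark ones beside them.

Does dark mean active? In dissociated rat hippocampal cultures with this arrangement, many terminals missing intact VAMP2, the protein this toxin cuts, are dark too. Count silent synapses as active, and you blur a real difference.

Whether human neurons behave this way is an open question, so we take a precaution, though its benefit over using neighbors is unmeasured. Give sister cultures just the fluorescent marker, and keep infection and imaging ages equal. Then compare glowing synapses in the toxin dishes with glowing synapses in the marker-only dishes.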